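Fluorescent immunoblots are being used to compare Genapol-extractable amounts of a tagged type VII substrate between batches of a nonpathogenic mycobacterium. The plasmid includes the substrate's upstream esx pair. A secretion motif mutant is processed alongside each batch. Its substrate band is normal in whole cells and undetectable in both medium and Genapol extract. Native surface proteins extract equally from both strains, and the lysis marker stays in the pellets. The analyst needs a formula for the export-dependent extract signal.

The mutant's detergent extract is already empty, although its cells make the protein. Motif mutants mislead when they stop release but remain extractable, which is why deleting an accompanying esx pair is usually preferred. This mutant has passed the relevant test, so no deletion is needed.

The parent's extract reading is P = E + B, where E is export-dependent signal and B is background. The mutant contributes no detectable E, so its reading is M = B. Therefore E = P − M. Subtract as usual, using equally loaded lanes on the same blot.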